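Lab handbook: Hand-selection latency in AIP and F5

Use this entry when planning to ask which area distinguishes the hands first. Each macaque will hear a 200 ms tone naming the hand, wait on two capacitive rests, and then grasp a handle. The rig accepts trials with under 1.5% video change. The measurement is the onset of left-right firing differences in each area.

1. Save continuous hand motion with a pre-tone reference. Accepted trials can contain movements that identify the instructed hand, although only one animal is known to do this.

2. Before estimating any latency, decode the hand from each monkey's accepted motion traces across cue and delay. Use a cross-validated linear classifier and compare with shuffled labels. This is the key step, because tiny movements could be behind an early tuning transient that would set your onset.

3. Look for that transient in monkeys with uninformative motion. Finding it there argues against visible movement as its sole source. Its absence settles little, since real signals may differ between animals or hemispheres.

4. If decoding reliably beats the shuffles, recompute tuning in motion-matched trials and in random subsets of equal size. Decoding alone removes nothing, and the subsets show what having fewer trials does.

5. Compare latencies as usual where decoding stays at the shuffled level. Elsewhere, exclude tuning lost only through matching as movement-linked, and time the remainder as a candidate cue or selection signal.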